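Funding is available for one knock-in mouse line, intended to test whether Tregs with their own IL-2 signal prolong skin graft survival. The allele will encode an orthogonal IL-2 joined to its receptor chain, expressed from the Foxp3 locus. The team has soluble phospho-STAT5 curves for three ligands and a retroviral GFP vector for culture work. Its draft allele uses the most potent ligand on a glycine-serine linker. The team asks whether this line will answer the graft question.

A hasty approval could produce a mouse whose Tregs receive almost no extra signal, and graft rejection would then be misread as evidence that self-support does not help.

**Question 1. Why might the draft allele fail?**

Soluble potency can reverse when a ligand is permanently attached to its receptor. The strongest binder may leave cells effectively starved while a weak one sustains them. Proximity promotes binding without guaranteeing that receptor remains available. Premature receptor degradation is an unproven explanation, and the evidence for reversal is narrow, so the team must compare its own candidates.

**Question 2. How should the allele be chosen?**

Above all, keep the weak, selective ligands in contention. In the retroviral vector, combine all three ligands with glycine-serine and CD25-derived linkers spanning the modeled gap, since each may prefer a different one.

Culture transduced Tregs without cytokine beside starved and fed controls. Read phospho-STAT5 at 15–18 hours after transduction and near day three, including GFP-negative cells to detect stimulation of neighbors.

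Rank candidates by the GFP-positive fraction on day five of withdrawal divided by the fraction on day one. Require supporting Bcl-2 expression and dye dilution, because a brief signal need not maintain cells.

Diagnose poor performers before strengthening their binding. An early peak that declines with Socs2 and Cish induction points toward feedback. Persistently low signal without that induction, despite transgene RNA, points upstream. Follow up by measuring surface and total fusion protein, which GFP cannot report.

**Question 3. What must hold before the graft result is interpretable?**

The winner must still sustain cultured cells when expressed from Foxp3, and leave them responsive to native IL-2 and other common gamma-chain cytokines. Expression must also stay out of conventional T cells, which the fusion could make more destructive. Only then does graft survival test the intended idea.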